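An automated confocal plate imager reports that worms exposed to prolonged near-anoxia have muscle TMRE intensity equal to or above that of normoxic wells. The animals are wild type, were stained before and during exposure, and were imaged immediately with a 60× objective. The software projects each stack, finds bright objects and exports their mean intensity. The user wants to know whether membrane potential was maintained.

**Likely cause:** The software may be measuring mitochondrial protein aggregates, which form during hypoxia and stain with TMRE. Maximum projection and bright-object selection both favor these puncta, so depolarized muscle can still score high.

**Check:** Open the raw slices and look for compact bright spots within dimmer mitochondria. They should be scarce in normoxic wells.

**Fix:** Rebuild the pipeline to exclude them. Use unsaturated, in-focus slices, subtract the background of unstained animals and make an inclusive mitochondrial mask. Add a spot-finding step, calibrate it against blinded manual scoring and apply the same settings to all wells. Expand the spots by about one optical resolution width and subtract them from the mask. Export each worm's median remaining intensity relative to same-day normoxic wells. Export puncta per field and excluded area fraction separately.

**Verify:** How much this changes the answer has not been established, so compare outputs with exclusion on and off and at several detector settings. Test an aggregate reporter strain to distinguish aggregates from polarized fragments, and include FCCP wells to confirm that the retained signal collapses.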